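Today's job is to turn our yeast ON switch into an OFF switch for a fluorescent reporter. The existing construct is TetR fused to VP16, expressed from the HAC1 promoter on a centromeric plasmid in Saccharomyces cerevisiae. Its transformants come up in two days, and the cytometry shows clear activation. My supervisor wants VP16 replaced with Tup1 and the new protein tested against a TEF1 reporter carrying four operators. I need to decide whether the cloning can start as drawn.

Checking which DNA-binding domain will carry Tup1 comes first, because a healthy activator alone says little about a repressor. The swap goes wrong with Zif268, where a direct fusion to Tup1 or the Sin3 C-terminus can prevent usable colonies even at moderate expression. The likely reason, though it has not been mapped, is that a nine-base site turns up dozens of times in the yeast genome and brings silencing to genes the cell needs.

Our construct uses TetR. Its operator is 19 bases long, so I expect essentially no exact chance matches, and TetR–Tup1 is compatible with normal colony growth. There is nothing to redesign, and I will make the swap as requested.

I'll keep TetR first, followed by a linker with an SV40 nuclear localisation signal and then Tup1. The HAC1 promoter is strong enough. I'll transform our working strain, pick colonies on the usual schedule and measure single-cell fluorescence against the operator-bearing reporter without repressor. Adding 50 µM tetracycline should bring the signal back. Cloning starts this afternoon.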